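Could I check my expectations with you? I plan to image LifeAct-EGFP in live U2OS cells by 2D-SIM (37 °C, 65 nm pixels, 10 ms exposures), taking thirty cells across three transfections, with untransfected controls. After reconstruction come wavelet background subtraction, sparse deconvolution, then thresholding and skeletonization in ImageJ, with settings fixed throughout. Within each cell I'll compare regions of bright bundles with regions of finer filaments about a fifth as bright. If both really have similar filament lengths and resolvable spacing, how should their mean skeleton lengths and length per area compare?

The comparison depends on whether a filament a fifth as bright survives processing along its whole length. As a rough budget, suppose a bundle gives 150 detected photons per pixel in 10 ms and a fine filament gives 30, both on about 100 from free LifeAct and haze. Their signal-to-noise ratios are then about 9 and 2.5 per frame. Combining nine frames helps, but reconstruction also amplifies fine-scale noise. Motion matters much less, since actin moving at roughly 50 nm/s travels only 5 to 10 nm per acquisition.

Wavelet subtraction mainly removes broad features, so it should largely spare an isolated thin filament. However, a fine meshwork contributes to the estimated background. Oversubtracting the equivalent of 10 photons costs a bundle 7% of its signal and a fine filament a third. The sparsity penalty then suppresses weak signals further, while the continuity constraint can bridge only short gaps.

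The fixed threshold turns this loss of brightness into a loss of length. A cutoff at 10% of the original bundle intensity leaves bundles an enormous margin, whereas fine filaments start at 20% and, in this example, fall to about 13% before deconvolution. Ordinary noise will repeatedly take them below the cutoff. Three small gaps turn a 4 µm filament into four pieces of about 1 µm, and the faintest stretches vanish. Lowering the threshold admits reconstruction noise as short false segments. Untransfected cells cannot reveal the losses because they have no labelled filaments to lose.

Expect the dim regions to show shorter mean skeleton lengths and probably lower length per area, even if the real networks match, with mean length likely to suffer more. Before interpreting that biologically, pass simulated raw images of one network at both brightnesses, with realistic background and noise, through the whole pipeline. Compare the results with and without the wavelet and sparsity steps, and try locally normalized ridge detection in place of one intensity threshold.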